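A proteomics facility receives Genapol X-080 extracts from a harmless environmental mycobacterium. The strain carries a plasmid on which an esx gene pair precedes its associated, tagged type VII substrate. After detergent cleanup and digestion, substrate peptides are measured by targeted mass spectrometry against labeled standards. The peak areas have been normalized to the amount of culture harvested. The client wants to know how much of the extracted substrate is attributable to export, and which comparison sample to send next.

A detergent extract and a culture supernatant sample different pools of protein, and entry into those pools can have different requirements.

Write the parent's extract signal as W = S + B, where S is export-dependent material and B is background from lysis or nonspecific extraction. A control with similar background gives C = fS + B, where f is the fraction of S that it retains. Subtraction yields W − C = (1 − f)S, which recovers S only when f is near zero.

The supernatant appears nowhere in this expression, so an empty supernatant cannot establish f. A secretion motif mutation can abolish release while leaving f near one. The difference then approaches zero however large S is. Deleting the substrate's own esx pair can remove it from both pools, making that the better starting choice. The procedure follows from these requirements.

1. To lower f while preserving production, remove both esx genes and retain the promoter and the substrate's ribosome-binding site, coding region, motif and tag.
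2. To locate the protein, measure whole cells, supernatant, extract and extracted pellet from both strains.
3. Because absent protein also gives a low C, verify ample cellular substrate. Do not demand an increase, since blocked substrates often do not build up.
4. To check that background and extraction are comparable, monitor peptides from a cytosolic marker and endogenous surface proteins.
5. Use W − C once the control shows substrate in cells but none detectable in extract or supernatant. If extract peptides persist, test a mutant of the responsible secretion system, considering chromosomal esx compensation, pair-independent export and nonspecific extraction.

The algebra cannot guarantee that the deletion works. That expectation has qualitative support from a single substrate and no settled mechanism. Nor does S prove exposure, which needs an independent test such as intact-cell immunostaining.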